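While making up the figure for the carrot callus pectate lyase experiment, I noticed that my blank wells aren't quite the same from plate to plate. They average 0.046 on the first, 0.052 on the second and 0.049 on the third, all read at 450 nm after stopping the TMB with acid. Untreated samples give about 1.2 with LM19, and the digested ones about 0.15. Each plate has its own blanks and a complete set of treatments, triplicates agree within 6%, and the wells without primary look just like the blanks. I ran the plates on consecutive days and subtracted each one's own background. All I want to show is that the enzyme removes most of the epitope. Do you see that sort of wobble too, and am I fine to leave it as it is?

Yes, you are fine to leave it as it is. Blanks of 0.046 to 0.052 are low and very consistent for a stopped TMB assay. A few thousandths of an absorbance unit is ordinary variation between days, arising from small differences in development time, temperature and the plates themselves.

The whole spread is 0.006, against a treatment difference of about 1.05, so it has no bearing on your conclusion. Subtracting each plate's own blank was the right way to handle it, and having every treatment on every plate means that day effects cannot masquerade as an enzyme effect. Your no-primary wells also show that the secondary antibody adds no appreciable background.

For the figure, I would do the following:

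- Average the triplicate wells within each plate and show the three plate means as points for each treatment, so readers can see the reproducibility.
- Plot the blank-corrected absorbance at 450 nm on an axis starting at zero. With an effect this large, there is no need to normalise.
- State in the legend that each plate's mean blank was subtracted, and whether the three plates represent independent digests or repeat assays of the same material, since that determines what your n means.

In the text, you can say that pectate lyase treatment reduced LM19 binding by nearly 90%. Attach that percentage to the binding, since ELISA absorbance is not strictly proportional to the amount of epitope. It comfortably supports your point that the enzyme removes most of it.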